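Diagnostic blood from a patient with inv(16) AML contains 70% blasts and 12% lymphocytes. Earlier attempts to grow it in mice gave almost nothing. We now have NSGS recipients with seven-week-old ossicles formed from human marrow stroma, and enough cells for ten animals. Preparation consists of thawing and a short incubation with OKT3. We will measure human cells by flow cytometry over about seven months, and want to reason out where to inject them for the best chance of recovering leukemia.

Begin with the mixture. Every dose contains blasts and T cells, and recovering leukemia requires that it establish before T cells make the mouse ill. Slow blasts therefore need months of dependable T-cell control.

Next consider location. OKT3 may merely coat T cells, leaving removal to the host, which could be easier in blood than inside an ossicle or bone. That mechanism is untested, but local injection can permit graft-versus-host disease after pretreatment that suffices intravenously.

Finally, weigh homing losses. Bloodborne AML populates ossicles roughly as well as locally placed AML, even in unirradiated hosts. Local injection thus adds risk for little gain, and the intravenous route follows.

Use 1 µg OKT3 per million leukocytes for 15–30 minutes, omit the wash, and deliver 0.4–1.0 million per animal. Monitor health throughout, and assay each ossicle near week 30 or at humane endpoints, whatever the blood shows.

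The supporting data are few and other laboratories' findings vary. Test the reasoning by measuring human CD3 separately from CD33, CD34 and CD14 each month, treating 1% T cells as a warning.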